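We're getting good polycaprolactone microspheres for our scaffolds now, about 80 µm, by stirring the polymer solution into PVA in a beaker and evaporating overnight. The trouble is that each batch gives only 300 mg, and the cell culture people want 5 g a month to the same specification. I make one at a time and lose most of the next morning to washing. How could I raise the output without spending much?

Make bigger batches, since four weekly runs of 1.5 g would cover you with some spare. Keep the concentrations and phase ratio unchanged, and go to 900 mg first, ideally with a borrowed overhead stirrer and a baffled beaker. The same rpm won't guarantee 80 µm, so compare early droplets with your usual batch and adjust. Allow longer for evaporation too.

If the size proves hard to hold, run five of your current beakers in parallel weekly. Different stirrer models can give different sizes at the same rpm, so find the setting that gives 80 µm on each and check its product before pooling.

For washing, pour everything through stacked sieves, say 100 and 63 µm depending on your specification, and rinse on the mesh. That takes minutes and tightens the distribution, at some cost in yield. Blend each month's batches into one lot, and have the cell culture group test the first against your current material.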